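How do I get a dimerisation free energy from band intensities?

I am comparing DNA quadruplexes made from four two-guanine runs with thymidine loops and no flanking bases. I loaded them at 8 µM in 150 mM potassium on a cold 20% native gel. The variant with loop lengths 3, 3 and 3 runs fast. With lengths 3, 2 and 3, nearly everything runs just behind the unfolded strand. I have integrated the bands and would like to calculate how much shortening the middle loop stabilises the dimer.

First establish whether the slow band contains two strands, using evidence other than its position. An anticlockwise chair monomer runs there too, and your 3, 2, 3 loops suggest that fold. You could be calculating a dimerisation energy for a monomer band.

1. Keep annealed samples cold for about two weeks. Run a lithium control, remembering that it slightly outruns unfolded DNA in potassium.
2. Collect imino spectra. A two-tetrad monomer has eight peaks, several above 12.0 ppm. Multimers fall mostly below 11.7 ppm, with at most about two peaks higher. Symmetric dimers also give eight, so use the shifts.
3. Exchange into D2O. Monomer signals disappear immediately, whereas some multimer signals last overnight. Neither NMR test applies to three-tetrad monomers.
4. Make one tenfold dilution of DNA and another of potassium. Monomer peaks gain relative intensity, often more clearly with reduced potassium.
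5. Melt and recool near 8 µM, following 295 nm at 0.2°C per minute. Hysteresis implicates multimers. Reversibility supports a monomer but is not proof.
6. Add circular dichroism. A shallow 265 nm trough suggests a chair, clockwise if fast and anticlockwise if slow. A deep trough with very fast migration suggests a basket. Confirm by two-dimensional NMR, since CD cannot separate two-tetrad hybrid and antiparallel folds, and evidence for the slow chair is still thin.

If you identify a true dimer, obtain equilibrium concentrations from assigned NMR integrals in 150 mM potassium, allowing for its two strands. Then calculate K = [D]/[M]² and ΔG° = −RT ln(K × 1 M). Since [D]/[M] = K[M], a dimer that is obvious at 400 µM may barely exist on your gel.

Report each strand number with its concentration and evidence. If the band is all you have, leave both strand number and free energy unassigned.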